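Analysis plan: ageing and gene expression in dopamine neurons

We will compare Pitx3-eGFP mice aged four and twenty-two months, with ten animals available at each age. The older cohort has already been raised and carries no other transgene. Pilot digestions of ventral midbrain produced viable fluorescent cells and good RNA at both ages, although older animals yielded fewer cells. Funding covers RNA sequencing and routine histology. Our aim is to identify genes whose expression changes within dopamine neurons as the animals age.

Pitx3-eGFP is the only label identifying the cells, and it also marks Dat-low neurons, of which roughly half are non-dopaminergic. Adult dissociation and sorting can lift the Dat-low share from about a tenth to a majority. If recovery differs with age, pooled GFP-positive cells could show an apparent decline in dopamine genes without any neuron changing its expression. Viability gating would not prevent this.

**Target.** The primary analysis will cover Dat-high dopamine neurons. Th-positive, Dat-low subtypes fall outside that definition and will be reported separately.

**Tissue baseline.** Four mice per age will provide sections spanning the midbrain and its midline. We will count the overlap of GFP, TH and Slc6a3.

**Identity.** Because a Dat-Cre-driven reporter cannot be bred into the existing cohort, each cell's transcriptome will supply the second criterion. Live, nucleated, GFP-positive singlets from the remaining mice will be index-sorted and sequenced individually. Only clusters co-expressing Th, Slc18a2 and Slc6a3 will enter the primary analysis. This is our main safeguard. GFP intensity will be used for gating only if the index records show that it distinguishes the groups.

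**Purity.** For each sort, we will count Th-negative cells expressing Nxph4 with Slc17a6, or Gad2 with Slc32a1. Th-positive cells will not be rejected for these markers alone, and overall Th enrichment will not count as evidence of purity.

**Recovery.** At each age, we will calculate [s/(1−s)]/[t/(1−t)] for every group, where s and t are its fractions of labelled cells after sorting and in tissue. The size of the bias is poorly established, so no outside correction factor will be applied. If losses are severe, we will consider nuclei and repeat this calculation.

**Testing.** Counts will be summed per animal within each retained cluster and compared between ages. All statements about abundance, and any weights used to combine subtype profiles, will come from age-matched sections.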